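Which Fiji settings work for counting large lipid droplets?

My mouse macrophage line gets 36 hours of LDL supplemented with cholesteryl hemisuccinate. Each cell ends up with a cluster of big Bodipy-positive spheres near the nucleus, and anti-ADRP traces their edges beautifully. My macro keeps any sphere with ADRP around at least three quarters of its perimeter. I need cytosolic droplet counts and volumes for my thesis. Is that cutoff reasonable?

No ADRP cutoff can settle this. In cells loaded your way, lipid that seems to be inside endolysosomes can look more completely ringed than real droplets do. Tightening the macro could even favor the wrong objects.

Give it a LAMP-2 channel, acquired in the same cells as Bodipy and ADRP. Have it measure a line across each sphere in one optical section, without projecting the stack. When LAMP-2 rises on either side of the lipid, label that sphere endolysosomal even if its ADRP outline is perfect. Calibrate on cells fed acetylated LDL, whose droplets should score negative.

Your droplet count is then the number of ADRP-positive spheres lacking a LAMP-2 ring. Express their combined volume as a share of the cell's Bodipy volume, and give double-positive and unresolved spheres their own columns.

Not every lab sees the same thing, and the supporting evidence is narrow, so test it in your line. After a 96-hour chase without the particles, droplets should be substantially depleted, while trapped deposits should remain.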